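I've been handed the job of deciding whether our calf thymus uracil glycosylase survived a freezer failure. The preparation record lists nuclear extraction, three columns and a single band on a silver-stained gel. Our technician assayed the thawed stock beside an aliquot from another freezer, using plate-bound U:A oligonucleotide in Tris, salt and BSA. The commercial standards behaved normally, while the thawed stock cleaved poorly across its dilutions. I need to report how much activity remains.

That single band tells me I'm dealing with purified enzyme. With crude nuclear extract, I would suspect other proteins of covering the substrate and would include competitor DNA. The columns have removed those proteins, so I can take this plate at face value.

I'll fit retained signal from the standards to y = A·exp(−Bx) + C, then obtain activities from x = −ln[(y − C)/A]/B, skipping plateau readings. After correcting for dilution, I'll divide the thawed stock's activity by the protected aliquot's and report the shortfall as lost activity.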